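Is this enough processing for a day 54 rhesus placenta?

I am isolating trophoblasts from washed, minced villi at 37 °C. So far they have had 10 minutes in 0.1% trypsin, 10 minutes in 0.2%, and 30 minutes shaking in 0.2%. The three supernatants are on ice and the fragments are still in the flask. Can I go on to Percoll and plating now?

Keep that flask, because your best cells are probably still inside. Run five more 30-minute digests in 0.2% trypsin with shaking, adding serum to 10% to each supernatant. Pool those five for filtering, Percoll and plating. Leave out the first three, which tend to be sparse and rich in CK7/vimentin double-positive cells. Expect far more trophoblasts from the later rounds, with little stroma after purification. The exact cutoff is not well established, so plate both pools separately and co-stain at 24 hours, aiming for at least 90% CK7-positive, vimentin-negative cells.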